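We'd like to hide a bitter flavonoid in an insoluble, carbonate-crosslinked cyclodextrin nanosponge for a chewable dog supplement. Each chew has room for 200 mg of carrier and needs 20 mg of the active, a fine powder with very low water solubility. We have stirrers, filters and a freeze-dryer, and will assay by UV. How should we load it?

You need to move a lot of a sparingly soluble substance into a host that never dissolves. In such jobs the dissolved concentration can matter more than affinity, probably because solid grains cannot enter the network.

The customary method, stirring in water and freeze-drying the supernatant, would leave most of your flavonoid outside and discard settled carrier. You'd probably miss your 10% target and blame the sponge.

Use a concentrated ethanol solution and keep the solid, which can give about ten times the loading. The evidence is limited, so start small, checking that the flavonoid dissolves entirely and the polymer stays free of stickiness. Stir 10 mg/mL active with 5 mg/mL carrier in absolute ethanol for 48 hours in darkness. Filter, dry for three days at 25 °C, and assay an extract. Because surface deposits would count in that assay and still taste bitter, compare release with a physical mixture, looking for no initial burst.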